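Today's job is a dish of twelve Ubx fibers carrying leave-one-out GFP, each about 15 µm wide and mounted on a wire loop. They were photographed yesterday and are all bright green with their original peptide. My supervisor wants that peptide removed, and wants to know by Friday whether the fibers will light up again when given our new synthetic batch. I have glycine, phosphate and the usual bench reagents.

Most people would reach for low-salt acid and let repulsion eject the peptide. But on neutralization, the emptied pocket's negative residues seem to latch onto positive Ubx, keeping new peptide out. I will screen that attraction with 1.25 M NaCl, both in the strip (100 mM glycine-HCl, pH 2.0) and in three refolding washes (100 mM sodium phosphate, pH 8.0). The useful range is 1.0–1.25 M, since 0.5 M leaves fibers unresponsive and 1.5 M leaves high background. That explanation is unproven, so I will compare loops with and without fresh peptide.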